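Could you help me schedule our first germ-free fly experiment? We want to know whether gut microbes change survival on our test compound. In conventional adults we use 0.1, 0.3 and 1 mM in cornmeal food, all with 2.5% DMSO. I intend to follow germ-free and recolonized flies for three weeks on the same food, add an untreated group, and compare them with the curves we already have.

Cut the DMSO to 0.25% before you commit any flies. Your present level can kill germ-free adults on its own, however well your conventional flies handle it. The untreated group would tell you that had happened, but you would still have no usable dose-response curve.

First, make 40, 120 and 400 mM stocks, to be added at 250 µL per 100 mL of food. See that the strongest dissolves completely before you filter it. If it will not, reduce that dose or disperse the compound directly in the food.

Next, try vehicle and solvent-free cornmeal food on germ-free males and females separately, preferably for all three weeks. My suggested level comes from evidence in a single strain, so yours needs checking.

Then run all three microbial conditions at the new level. Fresh conventional curves will provide your comparability. Give each condition both control foods, because recolonized flies can fare even worse on vehicle than germ-free ones.

Finally, read the controls before the doses. If vehicle shortens survival anywhere, go lower and repeat. If not, calculate the compound's effect against each condition's vehicle and compare the effects.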